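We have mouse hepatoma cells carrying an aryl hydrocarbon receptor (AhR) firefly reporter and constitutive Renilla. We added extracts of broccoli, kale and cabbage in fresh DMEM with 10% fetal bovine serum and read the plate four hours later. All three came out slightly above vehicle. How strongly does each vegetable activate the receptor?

Start with what makes the light. A well reports basal activity B, activation by the fluid M, and the extract's contribution S. If these roughly add,

fold induction = 1 + S/(B + M).

Fresh DMEM, even stored dark, can raise the denominator a few hundredfold over phosphate-buffered saline (PBS), pushing strong extracts toward 1. Fetal bovine serum removes anywhere from a third to nearly all of that signal, unpredictably, so no fixed correction works.

The remedy is to shrink M. Rinse day-old cultures and expose them for four hours at 37°C in warm calcium- and magnesium-free PBS. Run solvent-matched triplicates of vehicle, non-toxic extract dilutions and a known agonist, with and without the antagonist CH-223191 at 10 µM. Check attachment, lyse, and divide each firefly/Renilla ratio by the PBS vehicle mean.

S also depends on the fluid, so repeat in pure adult human serum, where the vegetables could change order, and report both.

The evidence covers few cell lines. Estimate M in yours by comparing vehicle in all three fluids, with and without antagonist, on several days.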